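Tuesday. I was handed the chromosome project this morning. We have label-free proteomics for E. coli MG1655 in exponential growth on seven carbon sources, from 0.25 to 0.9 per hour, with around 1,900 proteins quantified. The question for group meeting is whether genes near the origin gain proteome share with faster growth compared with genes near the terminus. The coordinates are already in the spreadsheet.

Growth slopes for the same gene often disagree between studies, even in sign. Our seven media alone could therefore show me a flat or backward gradient.

So I need every wild-type, steady-state dataset with at least a twofold growth range. I'll fit ln(copy fraction) against growth rate in each separately, keeping laboratory offsets out, then average each gene's slopes with weights of 1/(standard error)².

Before presenting, I'll rebuild that average from about 100 random condition subsets per size. If the correlation with position hasn't leveled off, I'll call it a probable underestimate.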